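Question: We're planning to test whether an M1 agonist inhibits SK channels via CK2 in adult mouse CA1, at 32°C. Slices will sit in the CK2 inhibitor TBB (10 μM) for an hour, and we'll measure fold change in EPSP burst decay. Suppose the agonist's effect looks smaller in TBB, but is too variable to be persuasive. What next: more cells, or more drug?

Best answer: Both options keep you relying on a composite signal to report on one component. If a blocker also acts on another component, that action gets mistaken for the intended one, however large your sample. S0859 is a good example. It is used to inhibit bicarbonate transporters, but can also silence GABA-A receptors, so changes in network firing can be blamed on the wrong protein.

Your composite is EPSP decay, which depends on synaptic conductances as well as SK. A longer starting EPSP could shrink the fold change, and extra cells would just make you more confident in a false role for CK2.

In juvenile rat slices, CK2 inhibitors can prolong decay unaided, even with SK blocked, possibly through NMDA receptors. Dividing by the pretreated baseline buries that shift, so TBB seems to block an agonist that still halves SK current. Labs get differing results, so find out whether TBB slows decay in your apamin-treated cells over 20–30 minutes.

Spend your next slices on SK current itself. Under perforated patch, with 1 μM TTX and 10 μM XE-991, measure tails after 100 ms steps from −50 to +10 mV. Take baseline, agonist and 100 nM apamin readings. If CK2 is needed, TBB should push the surviving apamin-sensitive fraction toward 1 compared with vehicle.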